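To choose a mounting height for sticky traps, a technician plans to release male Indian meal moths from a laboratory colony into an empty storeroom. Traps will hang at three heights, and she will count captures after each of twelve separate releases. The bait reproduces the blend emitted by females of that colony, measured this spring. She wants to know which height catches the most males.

**1. When would a bait need reformulating?**

It may need it when the target population emits a different blend, as can happen across regions. One then builds candidates from local emissions and tests omitting even the classic ingredient.

**2. Does that apply here?**

No. The bait copies the very colony being released, so she should keep it.

**3. How should she proceed?**

She should bait all traps alike, randomize heights among positions for each release and fit a Poisson model, count ~ height + (1 | release), checking overdispersion before comparing heights.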